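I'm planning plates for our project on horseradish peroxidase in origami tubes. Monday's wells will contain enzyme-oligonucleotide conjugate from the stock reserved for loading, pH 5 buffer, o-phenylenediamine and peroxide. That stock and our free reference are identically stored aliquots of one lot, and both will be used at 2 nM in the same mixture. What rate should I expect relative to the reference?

In an origami project, I always ask what a stated concentration counts. If it counts carriers, some may be empty and the others may modify their enzyme's behaviour. Open tubes of unknown occupancy can then be fivefold slower under your conditions, and worse with tetramethylbenzidine, whereas well-loaded closed cages can be 9–10 times faster with ABTS at pH 7.5. Those mixed results remain unexplained, so loaded constructs need checking against free conjugate.

All of that requires a carrier, and Monday's wells contain no origami. There is nothing to be left empty and nothing to confine the enzyme. You have the same conjugate at the same concentration on both sides, so expect equal rates within pipetting error. Dilute both to 2 nM, subtract your normal blank, and read the initial slopes as usual.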